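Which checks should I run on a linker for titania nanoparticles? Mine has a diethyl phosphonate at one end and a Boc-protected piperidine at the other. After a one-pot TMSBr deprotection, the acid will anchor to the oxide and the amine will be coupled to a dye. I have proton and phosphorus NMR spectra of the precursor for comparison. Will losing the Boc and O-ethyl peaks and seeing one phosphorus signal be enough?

Ethyl groups that disappear from the ester region of your spectrum have become ethyl bromide, and some can end up on nitrogen. This can happen at room temperature with no base present. The resulting tertiary amine could pass all your checks, yet would not form an amide with your dye.

Prevent it during cleavage, since pumping down afterwards is too late. Slurry the linker in dry acetonitrile under nitrogen with 3.5 equivalents of triethylamine and dry 3-mercaptopropyl silica as the ethyl bromide scavenger. The grams of silica needed equal your substrate's millimoles times 3.5, divided by the thiol loading in mmol/g. Introduce eight equivalents of TMSBr dropwise at 0 °C, then allow roughly half a day to two days at room temperature, monitoring by LC-MS. Filter, concentrate and hydrolyze for an hour in aqueous methanol, also using that solvent to recover product from the silica.

Remove triethylammonium by ion exchange before NMR, because it mimics the impurity. For anything 28 mass units above target, a methylene near 3.2 ppm indicates N-ethyl, while one near 3.9 ppm indicates monoester. These conditions have little precedent, so test a small amount first.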